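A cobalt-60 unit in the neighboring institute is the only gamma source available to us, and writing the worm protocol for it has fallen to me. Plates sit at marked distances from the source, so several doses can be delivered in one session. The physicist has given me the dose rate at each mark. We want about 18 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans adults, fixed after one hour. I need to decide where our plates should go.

Good dosimetry tells me what the worms absorb, but I still need the right conversion to foci. Assuming one focus for each of 2 to 2.3 breaks per Gy would send me to the mark for 8 or 9 Gy. That is much too low, because nuclei gain only about 0.7 foci per Gy.

My estimate is instead (18 − 5) / 0.7, or roughly 19 Gy. That relationship comes from cesium-137. Cobalt gamma rays should behave similarly, but agreement among labs is uneven, so I must check it here.

I will place plates for 10, 20, 30 and 45 Gy and bring along an unexposed control, all 22 to 24 hours past L4. Fixing on site will keep recovery to one hour. Two independent sessions should supply at least six gonads per dose, which I will count in deconvolved stacks, ignoring apoptotic nuclei. A third will confirm the interpolated dose.

Any mark delivering 60 Gy or more is unsuitable, since such doses also change where foci sit along the chromosomes.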